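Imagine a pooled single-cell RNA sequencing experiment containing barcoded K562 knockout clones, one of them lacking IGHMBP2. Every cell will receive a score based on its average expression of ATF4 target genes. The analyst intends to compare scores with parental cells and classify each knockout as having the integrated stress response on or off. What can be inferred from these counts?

Counts reflect transcript abundance, whereas ATF4 synthesis equals abundance times translation per transcript. In IGHMBP2-null K562 cells, translation readouts climb modestly without detectable target induction, so flat scores cannot establish "off."

Translation therefore needs its own measurement. Red fluorescence placed behind ATF4's upstream open reading frames reflects general expression times ATF4-specific translation. Constitutive green reflects general expression, so red/green by flow cytometry estimates the specific part. Inspect both colors, since green falls in this knockout.

Before classifying, run that reporter, with the inhibitor ISRIB tested on every line, including parental, and an IGHMBP2 re-expression control.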